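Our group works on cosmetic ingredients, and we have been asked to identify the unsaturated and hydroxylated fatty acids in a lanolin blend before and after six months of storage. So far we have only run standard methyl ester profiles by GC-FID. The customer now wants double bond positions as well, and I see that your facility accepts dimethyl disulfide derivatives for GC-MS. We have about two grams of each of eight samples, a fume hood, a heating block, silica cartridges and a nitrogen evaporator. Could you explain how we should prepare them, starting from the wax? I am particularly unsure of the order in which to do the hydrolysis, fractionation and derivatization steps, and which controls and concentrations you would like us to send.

Hydrolyze first, then methylate, fractionate and finally derivatize. Heat 50 mg wax plus 0.5 mg deuterated stearic acid standard in 3 mL of 1 M KOH in 90% ethanol, under nitrogen at 80 °C for three hours. Lanolin hydrolyzes slowly, so check completion by TLC. Add water, remove the alcohols and sterols with three hexane washes, acidify to pH 3 and promptly extract with ether.

Methylate with TMS-diazomethane in toluene and methanol, strictly in the hood because it is highly toxic. Methanolic acid is easier but damages allylic oxidation products. Load 10 mg onto 500 mg silica, eluting ordinary esters with 95:5 hexane and ether, then hydroxy esters with 1:1, about 6 mL each.

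Treat 0.2 mg of each fraction in 100 µL hexane with 100 µL DMDS and 20 µL fresh iodine in ether (60 mg/mL), overnight at 40 °C. Wash with 5% thiosulfate and dry. Silylate both treated and untreated hydroxy fractions with BSTFA (60 °C, 30 minutes), since allylic alcohols are better identified without DMDS.

Please send about 200 µL at 1 mg/mL in hexane, with untreated counterparts, a procedural blank, one duplicate, and methyl oleate and ricinoleate controls. Send one sample's set first, so we can check for overlap from lanolin's many branched acids.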